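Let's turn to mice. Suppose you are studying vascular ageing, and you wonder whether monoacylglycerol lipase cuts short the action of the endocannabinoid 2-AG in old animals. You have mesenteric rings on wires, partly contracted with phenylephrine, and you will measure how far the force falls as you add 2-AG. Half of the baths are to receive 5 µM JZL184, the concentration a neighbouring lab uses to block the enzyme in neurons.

That 5 µM is roughly seventeen times the level above which JZL184 may relax rat mesenteric arteries on its own. And falling force is your readout! You could credit 2-AG with the inhibitor's work.

So begin at 300 nM and wait 40 minutes. The binding is covalent, so time makes up for concentration. Now, the rat limit rests on thin evidence, and mice may differ. Give contracted rings just the inhibitor, alongside vehicle, for as long as your curve takes. If they sag more than the controls, come down further before testing 2-AG.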